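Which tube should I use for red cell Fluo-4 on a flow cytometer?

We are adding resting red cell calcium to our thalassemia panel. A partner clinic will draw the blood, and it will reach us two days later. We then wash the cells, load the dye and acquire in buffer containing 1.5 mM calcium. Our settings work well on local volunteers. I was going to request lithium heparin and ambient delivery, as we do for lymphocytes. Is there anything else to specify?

Best answer: Request fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes, refrigerated promptly and shipped at 4°C without freezing. Over two warm days in heparin or EDTA, red cells exhaust their fuel and become leaky, so they read high in your buffer. Either cold or CPDA holds the baseline for about three days, and using both gives you a backup. Chelation in the tube barely changes the fresh signal.

This rests on limited microscopy, results elsewhere are mixed, and cytometry is untested. Check patient and control blood fresh and after your delay before committing.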